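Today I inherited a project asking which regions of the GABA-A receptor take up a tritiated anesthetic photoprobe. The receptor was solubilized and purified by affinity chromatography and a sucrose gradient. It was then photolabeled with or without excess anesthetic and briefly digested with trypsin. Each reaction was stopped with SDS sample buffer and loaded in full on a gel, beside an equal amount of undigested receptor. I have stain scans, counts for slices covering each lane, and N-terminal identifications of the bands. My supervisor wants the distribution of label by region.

Protease, detergent and a gradient make me check the order of operations. When a complex is cut first and fractionated afterward, a labeled domain can stay near the top while the remainder sediments much as before. Analyzing only the peak then undercounts that domain. Here the gradient came before labeling and digestion, and each whole reaction went onto the gel. Any piece that came loose was loaded with everything else. That bias cannot arise, so I can analyze these lanes in the ordinary way.

1. I will match the slices to the stained bands and use the N-terminal identifications to assign each band to a subunit and starting position.

2. I will subtract background, confirm that the paired lanes contain comparable protein, and subtract counts with excess anesthetic from counts without it. That gives each band's competable signal.

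3. I will divide each fragment's competable signal by the sum for all receptor fragments. These are the shares my supervisor wants, and they need no further correction.

4. To show labeling per unit protein, I will separately calculate the label-to-stain ratio without competitor minus that ratio with competitor. A scarce fragment can score highly on this measure while carrying little of the total.

5. I will compare the summed signal with the undigested lane as a routine recovery check, including any counts at the dye front.

6. I will draw labeled and unlabeled fragments along each subunit, grouping precursors with their products so that I do not mistake one region for several. Unlabeled overlapping pieces will narrow the candidates. The starts are sequenced, but ends inferred from mobility will be marked as approximate.

The report will give the regional shares directly. I will note that they also reflect crosslinking efficiency, so they do not measure affinity or count sites, and that separate stretches may border the same pocket. The data already in hand are enough to begin.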